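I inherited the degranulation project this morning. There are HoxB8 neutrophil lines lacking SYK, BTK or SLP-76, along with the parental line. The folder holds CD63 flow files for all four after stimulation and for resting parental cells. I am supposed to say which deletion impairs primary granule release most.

Surface CD63 accumulates through resting traffic, granule fusion and other vesicles arriving. A deletion could therefore abolish release yet leave around half the staining, or lower staining before stimulation even begins. The mismatch varies by pathway and is too poorly established for me to correct numerically.

I need supernatant myeloperoxidase from healthy resting and stimulated cells of every genotype. I'll subtract each line's own baseline, then calculate 100 × (1 − knockout response/parental response). That inhibition, averaged over at least three independent experiments, sets my ranking. I'll treat CD63 identically to see where it disagrees.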